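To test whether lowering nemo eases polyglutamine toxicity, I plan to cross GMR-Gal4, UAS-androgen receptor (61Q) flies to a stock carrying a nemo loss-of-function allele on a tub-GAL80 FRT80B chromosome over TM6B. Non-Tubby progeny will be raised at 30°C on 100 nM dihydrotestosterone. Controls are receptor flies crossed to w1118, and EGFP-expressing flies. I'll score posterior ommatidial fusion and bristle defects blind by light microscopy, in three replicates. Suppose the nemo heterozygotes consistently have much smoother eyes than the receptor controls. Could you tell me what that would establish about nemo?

If I imagine these smooth eyes leading to a wrong conclusion, I have to ask what else the non-Tubby flies inherited. They received the whole nemo chromosome, including tub-GAL80. GAL80 is expressed ubiquitously from that promoter and blocks activation by Gal4, so GMR-Gal4 would drive little androgen receptor. The eyes would be smooth because the toxic protein was barely made.

Would 30°C release that repression? It would with temperature-sensitive GAL80, but this stock is described as carrying ordinary GAL80, which remains active. Nor does the FRT site help, since without FLP-induced recombination every cell keeps the transgene. One copy normally suppresses Gal4 strongly, so I expect this effect to be large enough to explain the entire rescue. Neither the w1118 cross nor the EGFP control carries GAL80, so both would look fine.

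I also wonder about other variants in the stock. Background modifiers can shift eye roughness, but I would expect their contribution to be minor beside direct repression of the driver.

So the result would establish nothing about nemo, because I would expect much smoother eyes even with a wild-type nemo allele on that chromosome. I would repeat the cross using a nemo allele without GAL80, ideally two independent alleles with matched backgrounds, and confirm by immunoblot or staining that the receptor is still expressed comparably. Crossing the present stock to GMR-Gal4, UAS-EGFP should quickly reveal the problem as lost fluorescence, and a nemo-positive tub-GAL80 FRT80B chromosome should reproduce the apparent rescue.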